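A non-infectious virus particle made without its envelope protein can still cling to a lactobacillus, probably by sugars inherited from the cell that produced it. Use such particles as the zero when testing bacteria designed to grab that protein, and good capture looks mediocre. Any reference that contributes to the measured outcome can make a true effect seem slight.

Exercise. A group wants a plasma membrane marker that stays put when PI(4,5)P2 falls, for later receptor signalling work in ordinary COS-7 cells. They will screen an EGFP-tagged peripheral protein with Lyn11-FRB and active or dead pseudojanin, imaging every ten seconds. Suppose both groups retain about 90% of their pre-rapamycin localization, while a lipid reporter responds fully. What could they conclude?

Solution. Their zero comes from engineered cells, whose neutrality is as untested as that of the stripped particles. Those particles add binding, whereas the anchor may remove it, but each moves the reference towards a positive result. Lyn11-FRB can itself decrease membrane localization, an unexplained effect documented for one protein. Since normalization conceals such a loss, the group could conclude only that whatever stayed bound beside the anchor resists brief depletion. Their marker might still fall off in ordinary cells.

Before adopting it, they should compare unnormalized membrane/(membrane + cytosol) intensity with and without anchor, at equal expression, and check that it lies well above free EGFP. They should then co-express it, anchor-free, with constitutively active 5-phosphatase IV for about 14 hours. In separate wells, a PI(4,5)P2 reporter should leave the membrane and a phosphatidylserine reporter should remain. The candidate passes this check if its localization matches that with inactive enzyme and with no enzyme.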